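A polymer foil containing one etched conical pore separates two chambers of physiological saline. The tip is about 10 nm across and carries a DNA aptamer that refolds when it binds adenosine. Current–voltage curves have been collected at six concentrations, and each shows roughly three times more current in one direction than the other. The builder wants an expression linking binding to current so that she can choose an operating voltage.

Choosing the larger current assumes that binding scales both directions equally, but refolding changes two things. When layer thickness goes from h0 to h, charge density scales as h0/h, while diffusivity is assumed to scale as h/h0. For contraction, let a denote the stronger rectification's contribution and b the slower ions' contribution. Fractional changes in current magnitude are then roughly:

High branch: a − b.

Low branch: −a − b.

Comparable terms cancel in the first and add in the second. Operate on the low-current branch, where contraction lowers current and expansion raises it, and compare both polarities to confirm this for the foil.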